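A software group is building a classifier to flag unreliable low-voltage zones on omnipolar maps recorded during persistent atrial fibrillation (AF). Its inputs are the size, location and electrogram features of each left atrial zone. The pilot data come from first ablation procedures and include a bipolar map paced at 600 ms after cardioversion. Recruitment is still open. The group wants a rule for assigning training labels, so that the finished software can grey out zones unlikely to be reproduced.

A classifier learns whatever its labels encode, so begin with what produces the measurements. As a bookkeeping model, let S be a site's voltage during slow pacing, R its loss at a fast rate, and E the remaining difference due to fibrillation and the recording method. Then:

V(600) = S

V(250) = S − R

V(AF) ≈ S − R − E

The software is meant to flag zones caused by E. However, the pilot comparison gives V(600) − V(AF) ≈ R + E, and no number of extra pairs will separate those terms. R matters greatly, since most zones absent during slow pacing can be expected to return during fast pacing. Labelling them all unreliable would train the software to hide reproducible, rate-dependent tissue. Measuring V(250) isolates R, which leads to this procedure.

1. Before ablation, acquire complete bipolar maps at 600 ms and then 250 ms, holding the catheter, settings and pacing site constant.
2. Retain beats with 1:1 capture and pause for hypotension. If 250 ms is unsustainable, log the fastest tolerated interval and keep that patient outside the main training set.
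3. Sample all three maps equally densely and link points within 3 mm along the wall. Mark values under 0.5 mV as low and under 0.2 mV as very low.
4. Assign "fixed" to AF zones low at 600 ms, "functional" to those low only at 250 ms, and "unconfirmed" to those low at neither.
5. Treat vanished pilot zones as indeterminate and withhold them from training.
6. Train on the three classes, allowing only predicted unconfirmed zones to be greyed out. Report class counts and (fixed + functional) / all AF zones assessed at both rates.

Supporting evidence is limited, so verify that AF voltages agree better with V(250), and test whether labels survive different overlap rules and another pacing site. The resulting software predicts reproducibility, which does not tell an operator where to ablate.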